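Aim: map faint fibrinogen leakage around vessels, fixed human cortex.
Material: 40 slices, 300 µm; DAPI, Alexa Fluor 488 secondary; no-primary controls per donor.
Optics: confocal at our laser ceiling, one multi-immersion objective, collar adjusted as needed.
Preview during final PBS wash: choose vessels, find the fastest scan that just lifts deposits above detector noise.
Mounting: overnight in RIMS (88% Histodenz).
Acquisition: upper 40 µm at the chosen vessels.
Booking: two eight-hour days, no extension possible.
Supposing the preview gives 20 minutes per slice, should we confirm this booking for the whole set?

Forty slices at 20 minutes take 800 of the 960 booked minutes. That leaves four minutes per slice for loading, finding the vessels and adjusting the collar, and less if the controls are additional. With the laser at its ceiling and deposits barely above noise, any signal lost after the preview has to be recovered with scan time.

The preview is in PBS, but acquisition follows a night in 88% Histodenz. The change in refractive index is largely handled by the objective and collar. Modest tissue swelling or shrinkage should leave vessels recognisable, and fixation should keep the deposits in place. Autofluorescence matters in human cortex, but the donor-matched controls already address it.

Histodenz also changes the dye's chemical surroundings. Each molecule carries three iodine atoms, so the fluorophores will sit in roughly three molar bound iodine, with a real risk of quenching. Bright DAPI nuclei could tolerate some dimming, whereas threshold-level Alexa Fluor 488 deposits could disappear and be read as an absence of leakage. Clearing may repay some of the loss, but its benefit is smallest near the surface, where you are imaging. Even a net signal loss of 20% would require at least 25 minutes per slice, or 1,000 minutes before any handling.

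Hold off confirming until you have timed one slice in its final medium. Image faint deposits through the upper 40 µm in PBS, mount it overnight in RIMS, and find the scan that recovers the same deposits. If that time, with handling and controls, fits within 16 hours, confirm the whole set. If it does not, use the booking for a donor-balanced subset sized to the measured time.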